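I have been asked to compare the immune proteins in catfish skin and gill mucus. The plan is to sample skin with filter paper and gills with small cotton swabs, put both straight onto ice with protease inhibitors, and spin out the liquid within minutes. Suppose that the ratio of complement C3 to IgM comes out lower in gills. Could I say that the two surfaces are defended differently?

Degradation is the obvious worry, but cold, inhibitors and quick handling make it unlikely.

What bothers me is that each sample crosses a different fibrous solid. Big surfaces offer many incidental binding sites, and need not treat all solutes alike. Beads carrying lead-capturing DNA, I recall, pick up other metals in dilute buffer regardless of the DNA's sequence.

My paper and swabs might similarly pick up proteins. If the swabs took proportionally more C3, I would credit the gills with a difference that the cotton made. I can only suspect this in catfish, and the ratio could shift either way.

Simply using one material would not ensure recovery. From salmon mucus, wipes preserve specific IgM but lose C5, gauze does the reverse, and cotton loses both, probably through binding. I will split directly collected mucus from each site, spin equal aliquots with each candidate or no absorbent, and assay both proteins. For each protein, I will use a material that stays close to the control at both sites.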